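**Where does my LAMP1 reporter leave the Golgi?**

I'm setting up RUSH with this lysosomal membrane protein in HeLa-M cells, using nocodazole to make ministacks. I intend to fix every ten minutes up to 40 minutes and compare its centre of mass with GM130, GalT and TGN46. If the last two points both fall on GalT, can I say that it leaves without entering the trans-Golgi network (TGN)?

**Best answer:** No. Lysosomal membrane cargo in this system can look parked at GalT and then overlap TGN46 later, so your series may simply end too soon. One possible reason for the flat stretch is that cargo is split between the cis cisterna and the TGN. A centre of mass can't tell that from a single pool in between.

Above all, carry the chase on to 60 minutes at 37 °C, with GM130 set to 0 and TGN46 to 1. Not every lab sees the same behaviour, so test yours by releasing with cycloheximide and fixing at 25, 40, 60 and 90 minutes. Track ER and Golgi brightness alongside position, because late images miss whatever has already left.

Since your claim is about the route, add immuno-EM at 25 and 40 minutes, counting cargo gold over each cisterna and the TGN in more than 15 stacks.

If the reporter remains at GalT once the ER and cis pools have drained, test trans-Golgi exit by immuno-EM under matching conditions. An undrained ER or a dim TGN remnant leaves the question open. If plenty of reporter gets past GalT, drop the bypass claim.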